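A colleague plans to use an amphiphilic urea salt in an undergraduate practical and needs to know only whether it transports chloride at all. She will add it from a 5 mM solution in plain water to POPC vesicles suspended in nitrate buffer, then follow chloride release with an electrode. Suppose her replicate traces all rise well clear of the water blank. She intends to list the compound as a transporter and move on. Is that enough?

Screening from water alone can mislead when the answer is negative. Leucine- and phenylalanine-based urea-carboxylates release chloride from POPC vesicles when dosed from DMSO, yet reportedly fail from plain water. Labs differ on this, so an aqueous negative deserves your own check from DMSO.

Her compound, however, clears its blank from water. A DMSO run might change the size of the response, but could not undo that positive. She should record the stock as 5 mM in water and list the compound as a transporter, as planned.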